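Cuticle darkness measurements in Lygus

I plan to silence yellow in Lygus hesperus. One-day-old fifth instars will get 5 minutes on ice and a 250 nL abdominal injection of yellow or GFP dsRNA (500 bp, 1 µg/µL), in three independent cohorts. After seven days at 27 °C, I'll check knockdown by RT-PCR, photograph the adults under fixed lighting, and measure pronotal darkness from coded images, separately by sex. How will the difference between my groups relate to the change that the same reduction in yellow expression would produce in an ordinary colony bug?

Both of my groups are chilled, punctured and loaded with dsRNA, whereas a colony bug gets none of that. Subtracting the GFP group removes whatever the procedure adds to darkness, but only if it doesn't also change how much darkness depends on yellow.

Could it? Wounding triggers melanisation, which shares precursors with cuticle pigment. To distort my result, though, it would have to limit or boost pigment production days later. My wound is small and abdominal, five minutes on ice is brief, and the pronotum I photograph is new adult cuticle, pigmented after several more days of feeding and a moult. A substantial interaction seems unlikely.

I also wonder about adult age, since colour keeps developing after emergence. At day seven, my bugs should be roughly three to five days into adulthood. Any delay from injection is shared, and I have little reason to expect yellow knockdown itself to shift the moult appreciably.

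So I expect the yellow-minus-GFP difference to approximate, in both direction and size, what the same reduction over the same developmental period would do in a colony bug of that sex and age. It describes the partial knockdown I achieve, which may do less than complete loss of yellow.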